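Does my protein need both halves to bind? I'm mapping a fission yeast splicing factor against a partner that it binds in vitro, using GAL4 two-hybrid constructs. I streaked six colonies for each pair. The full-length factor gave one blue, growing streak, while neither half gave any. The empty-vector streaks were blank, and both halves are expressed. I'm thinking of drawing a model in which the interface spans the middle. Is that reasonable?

It is too early, since 0/6 is compatible with a responding fraction as high as 39% at 95% confidence. Your lone full-length streak is a hint: for some true interactions, only around 5–20% of transformants switch the reporters on. Either half could respond as often as the parent and still have given you nothing.

Grid 100 single colonies for the parent first, which checks whether this sparsely documented behavior applies to you. Follow with 100 per half, always matching the numbers for both empty-vector pairings, and never combine colonies. Patch lightly on −Trp/−Leu and on −Trp/−Leu/−His/−Ade with X-α-Gal. Three to five days on, read the plates side by side and calculate what proportion of viable colonies produced blue growth.

A half interacts if it exceeds its controls by Fisher's exact test and does so again in an independent transformation. Uniform growth is unnecessary. Add colonies for ambiguous counts, and back up rare responders with a pull-down. Even 0/100 should be reported as "not detected", with an upper limit near 3%.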